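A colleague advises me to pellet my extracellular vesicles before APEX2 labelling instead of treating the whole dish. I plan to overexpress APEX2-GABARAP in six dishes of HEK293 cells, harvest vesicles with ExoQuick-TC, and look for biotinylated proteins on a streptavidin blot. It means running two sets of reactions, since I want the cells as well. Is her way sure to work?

Yes, expect it to work, because yours is the very system in which it is established. Adding the reagents to conditioned medium labels these cells but gives no detectable vesicle biotinylation, whereas labelling the pellet gives a visible blot signal. The reason is unsettled, but pelleting addresses both likely causes, dilution and loss of reagents or radicals.

Harvest the medium from your six dishes before adding anything, clear it, concentrate it tenfold and precipitate with ExoQuick-TC. Treat the intact pellet with biotin-phenol and H2O2, quench, and run the cells as a second reaction.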